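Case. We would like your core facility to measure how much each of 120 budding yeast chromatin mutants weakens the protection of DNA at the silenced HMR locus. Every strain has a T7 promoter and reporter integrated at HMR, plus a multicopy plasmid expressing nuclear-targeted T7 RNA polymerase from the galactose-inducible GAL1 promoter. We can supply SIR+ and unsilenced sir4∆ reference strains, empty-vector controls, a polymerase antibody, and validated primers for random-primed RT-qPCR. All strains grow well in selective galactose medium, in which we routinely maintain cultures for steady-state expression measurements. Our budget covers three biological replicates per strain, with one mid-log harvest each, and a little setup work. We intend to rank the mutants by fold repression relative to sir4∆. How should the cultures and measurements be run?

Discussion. The convenient route is to harvest your usual galactose cultures, so let's see whether their RNA would actually report protection. Random priming suits T7 transcripts, which need not be polyadenylated. Empty vectors reveal transcription by the host, and good growth argues against serious toxicity. I see no obstacle there.

What about the amount of polymerase? GAL1 on a multicopy plasmid, left on for generations, could supply many thousands of molecules for a single promoter. Silent chromatin opens transiently, so protection is a competition between polymerase binding and chromatin closing. Once the open reference is firing as fast as it can, extra polymerase increases only the output from protected templates.

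Suppose silencing cuts access a hundredfold, and output follows x/(1+x), where x is polymerase supply times accessibility. With x at 0.1 in sir4∆, we measure about ninetyfold repression. With x at 100, we measure twofold, and a mutant that has lost nine tenths of its protection shows only 1.1-fold. Three qPCR replicates could not rank strains in that range. Those numbers are illustrative, but saturation is a real risk, and dividing by polymerase abundance afterward would not undo it. Repeated transcription might also erode the silencing we want to measure.

A short induction would catch the polymerase while it is still limiting. Its drawback is that chromatin mutants can induce GAL1 at different speeds, so a slow inducer would look well protected. Your antibody can expose that, whereas nothing recovers differences lost at a ceiling.

So I would grow the strains in selective raffinose and harvest at mid-log after a timed galactose pulse. Spend the setup money on both references at roughly 0, 30, 60, 120 and 240 minutes, alongside your steady-state condition. Choose the earliest time when SIR+ is measurable above background and sir4∆ RNA still rises with polymerase. Then blot an aliquot of every screen harvest, comparing each mutant with the sir4∆ curve at the same polymerase level. I am fairly confident this will separate the mutants better, though the pilot must set the time.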